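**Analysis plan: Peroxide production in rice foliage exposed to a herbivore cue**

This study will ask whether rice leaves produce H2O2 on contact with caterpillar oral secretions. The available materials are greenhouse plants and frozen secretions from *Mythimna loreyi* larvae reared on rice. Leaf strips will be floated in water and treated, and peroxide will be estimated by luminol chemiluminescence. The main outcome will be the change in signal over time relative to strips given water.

**Test material.** The primary analysis will use secretions dialyzed at a 3.5 kDa cut-off, taking the fraction retained in the tubing. Crude secretions from these larvae suppress luminol light in the absence of tissue, even when diluted 1:500. Subtracting a water control cannot correct for this, because that control is free of the suppression as well as the stimulus.

**Measurements.** Strips rested in sterile water will receive either the retained fraction at a final 1:100 or water. Both groups will be read before treatment and after one, three and five hours. Changes from baseline will be compared at each time.

**Assay check.** Since dialysis may leave some interference, 2 µM H2O2 in water will be read with luminol after five minutes, with and without the fraction at 1:100. A lower reading with the fraction will be reported as interference.

**Interpretation.** A rise over the controls will be attributed to the high-molecular-weight fraction, as small molecules are lost in dialysis. Any flat trace obtained with crude secretions will be excluded as evidence against a burst.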